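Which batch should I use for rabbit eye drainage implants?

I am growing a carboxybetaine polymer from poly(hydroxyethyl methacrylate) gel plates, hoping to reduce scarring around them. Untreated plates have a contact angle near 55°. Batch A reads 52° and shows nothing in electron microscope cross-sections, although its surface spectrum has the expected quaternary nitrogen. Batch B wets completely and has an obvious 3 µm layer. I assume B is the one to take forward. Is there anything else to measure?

Best answer: Measure roughness before choosing, because A may well be better. A zwitterionic brush grown to micrometres can roughen a gel severalfold and attract a much thicker capsule than the untreated material, however well it wets. A brush a few nanometres thick can prevent encapsulation while leaving the angle almost unchanged and showing no distinct layer in cross-section. Your nitrogen signal indicates that A is grafted.

Scan A, B and untreated plates by optical profilometry with identical settings. Keep only batches that are no rougher than untreated gel, ideally around 1.5 µm RMS or below.

If B fails, make it again with sacrificial initiator dissolved in the bath. The number of repeat units is approximately conversion × [monomer]/[free initiator], so 500 mM monomer and 50 mM initiator give about ten near full conversion. Get conversion from the loss of vinyl NMR signal against an internal standard.

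This guidance rests on limited mouse evidence with phosphorylcholine brushes, and a thick coating that stays smooth might work. Compare capsules against untreated plates in your rabbits.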